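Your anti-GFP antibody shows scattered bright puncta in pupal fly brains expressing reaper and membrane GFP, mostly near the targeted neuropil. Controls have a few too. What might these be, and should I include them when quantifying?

They're most likely fragments of the killed neurons, since membrane GFP persists in blebs and debris engulfed by glia. The few in controls could be normal developmental pruning or cell death, or antibody aggregates.

Exclude them when counting surviving cells or measuring arbors, and count only somas with an intact nucleus or continuous processes. Score puncta separately per neuropil volume, blind, with fixed thresholds and matched pupal ages. One neuron makes many fragments, so they won't tell you how many died.

Include them when measuring how much material remains, since removal can take days and remnants may still provide contact cues. Compare mean GFP, divided by a neuropil counterstain, with controls at the stages you're studying.

To check, stain a GFP-negative brain alongside. Puncta there indicate staining artifact, so spin the antibodies for 10 minutes at top speed. Signal in an unused channel suggests autofluorescence. Cleaved Dcp-1 and a glial membrane marker can confirm death and engulfment, although older debris may be Dcp-1 negative.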